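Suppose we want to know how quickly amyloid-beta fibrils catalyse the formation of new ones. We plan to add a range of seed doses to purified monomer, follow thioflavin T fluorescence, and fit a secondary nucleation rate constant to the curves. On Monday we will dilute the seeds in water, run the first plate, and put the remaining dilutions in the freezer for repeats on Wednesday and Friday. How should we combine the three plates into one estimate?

First, give the seeds on every plate the same diluent and the same freezing history. As planned, Monday's dilutions are fresh and the others are thawed, yet the fit assumes that equal doses have equal activity.

That assumption fails for a different protein. In at least one alpha-synuclein amplification assay, recombinant fibrils diluted in water give markedly shorter lags after a single freeze and thaw. The weakest dilutions shift most, so subtracting a constant cannot repair the data. If amyloid-beta does likewise, your fit could absorb a storage effect into the rate constant.

You can find out whether it does. Split your lowest and highest seed dilutions, and freeze and thaw half of each once. Match the tubes, mixing and time spent liquid, then run triplicates on one plate with unseeded wells. If the lags separate by more than the replicates scatter, confirm on another day and stay with fresh dilutions. If they agree, one freeze is acceptable, provided you recheck stored aliquots against fresh ones.

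For this week, we will dilute each morning from identically stored stock aliquots and fit those three plates together.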